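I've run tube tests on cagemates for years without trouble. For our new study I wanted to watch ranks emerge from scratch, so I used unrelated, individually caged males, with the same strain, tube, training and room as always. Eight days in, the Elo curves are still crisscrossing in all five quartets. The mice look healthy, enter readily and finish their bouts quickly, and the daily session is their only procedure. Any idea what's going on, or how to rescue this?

The lack of contact outside the tube is very likely the main problem. Your cagemates worked out their ranks at home, and the tube simply read them out. These males meet for only seconds a day and never contest territory, so there may be no hierarchy to measure. Repeated wins and losses can eventually produce an order, but that can take weeks and needn't mean the same thing.

Check the raw results first, because Elo with a large K factor can keep curves crossing even when pairs are fairly consistent. For each pair, count how often one day's winner also wins the next day, and compare that with your old cagemate data. Repeatability near 50% means there is little rank structure. If it is high, lower K or use David's scores, and look for circular triads. If it is climbing, another week may be enough.

To rescue the study, keep them individually caged and run a resident-intruder round robin. Each pair meets once in each male's home cage for 30 to 60 minutes under dim red light, making twelve encounters per quartet over about six days. Film these and score each male's share of the pair's defensive time (fleeing, avoiding, curling up, upright fending). A larger share points to lower rank and is a better guide than attacks. Then resume daily tube tests for at least seven days, with balanced sides and pair order, until the order holds for four consecutive days. This may not work in every lab, so check that repeatability rises above chance and your eight-day baseline. If the cause matters, include time-matched tube-only quartets.

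Alternatively, move each quartet into a clean, neutral cage, call that day zero and keep testing daily. I'd expect most groups to settle in one to two weeks, usually at the top first. Film the first hours and the first few dark periods, since chasing and submission may reveal the order before the tube does.

Previously isolated males can fight hard, so supervise encounters, check for wounds at least twice daily at first, and agree separation criteria with your vet. If cohousing, provide two food and water points and shelters with two exits. Make sure your protocol covers the encounters or regrouping.

Another fallback is 20 to 30 minutes of supervised group time daily in a neutral arena, accepting slower and less certain results. If aggression rules out these options, start again with unrelated males grouped at four to five weeks. In any case, confirm the final ranks with urine marking or the warm spot test.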